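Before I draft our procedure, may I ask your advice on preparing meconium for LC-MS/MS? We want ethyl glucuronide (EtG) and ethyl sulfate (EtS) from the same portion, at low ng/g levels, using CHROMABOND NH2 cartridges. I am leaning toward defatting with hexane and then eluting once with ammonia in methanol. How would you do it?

Elute EtS first, wash out the impurities, and only then elute EtG. Your single elution recovers clean standards well but leaves heavy interference with meconium.

Keep the hexane extraction, along with the hexane and dichloromethane cartridge steps. Release EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile, which bench experience shows leaves EtG and impurities on the cartridge. Discard a wash of 1% formic acid in methanol and a methanol rinse, dry, then release EtG with 3% acid in methanol. Evaporate the fractions apart, combine the residues, and quantify against matrix-matched calibrators.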